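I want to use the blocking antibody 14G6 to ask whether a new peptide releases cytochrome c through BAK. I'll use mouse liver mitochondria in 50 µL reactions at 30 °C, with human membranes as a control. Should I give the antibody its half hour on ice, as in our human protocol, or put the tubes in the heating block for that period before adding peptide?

Your first option carries a condition that suits one version of a protein over to another. When subjects differ in their needs, identical handling can conceal what one of them can do. Newborn mouse pituitary cells, for example, look unremarkable at forming organoids in medium designed for adults, yet far outperform adult cells in a simpler one.

Ice is your adult medium. Mouse BAK binds 14G6 more slowly than human BAK does, possibly because a neighbouring loop has to shift. Your peptide could trigger irreversible release before the antibody has bound, and you would wrongly call it BAK-independent, reassured by a perfectly blocked human control.

Use the heating block. Give each reaction 5 µg of antibody for 30 minutes at 30 °C, and only then add peptide. Run equally warmed tubes without peptide, with and without antibody, to reveal leakage. Before interpreting any release that persists, confirm binding to mouse BAK by native gel shift.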